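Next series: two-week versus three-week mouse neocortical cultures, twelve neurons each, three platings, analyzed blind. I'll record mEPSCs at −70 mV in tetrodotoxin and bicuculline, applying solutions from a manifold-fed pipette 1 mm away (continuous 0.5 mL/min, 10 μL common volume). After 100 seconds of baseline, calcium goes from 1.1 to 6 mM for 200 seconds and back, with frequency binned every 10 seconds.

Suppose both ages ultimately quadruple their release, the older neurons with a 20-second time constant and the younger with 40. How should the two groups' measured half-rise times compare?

The younger neurons should take about twice as long to reach half-rise, roughly 28 seconds against 14 for the older ones. For an exponential approach to a plateau, half-rise time is 0.693 times the time constant. Both groups quadruple their release, so both cross halfway at 2.5 times baseline.

Calcium delivery would mask this difference if exchange took tens of seconds. Here, 0.5 mL/min is about 8.3 μL per second, so the 10 μL common volume turns over in 1.2 seconds. With the pipette 1 mm away, the neuron sits in the stream and does not have to wait for the whole bath to exchange. Delivery should add roughly a second or two to both groups, well under one bin, leaving the 14-second gap essentially intact.

The 200-second step covers five time constants even for the younger cells, so both plateaus will be well defined. In the binned records, expect the older group to cross halfway in the second bin and the younger group around the end of the third.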